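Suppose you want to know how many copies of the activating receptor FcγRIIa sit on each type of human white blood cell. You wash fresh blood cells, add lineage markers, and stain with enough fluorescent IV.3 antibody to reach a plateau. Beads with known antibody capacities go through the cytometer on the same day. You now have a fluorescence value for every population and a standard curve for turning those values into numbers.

Those numbers may include a second receptor. At saturation, IV.3 also binds FcγRIIb, so you measure IIa plus some fraction of IIb. That matters little for monocytes and neutrophils, but greatly for basophils, where IIb predominates. Using less antibody undercounts IIa, and subtracting background cannot remove real binding.

So cover IIb first, in every tube used to count IIa. Put the cells on ice with azide and add a validated Fc block, which handles only Fc-mediated binding. Then give them 10 µg/mL of unlabeled 2B6, the aglycosylated N297Q version, for roughly 15 minutes. Leave it in while you stain with saturating IV.3-PE and lineage markers for about 20 minutes, and wash cold. Convert signals using a log-log curve from beads stained at the same concentration, subtract the converted fluorescence-minus-one background, and report antibody-binding sites.

Experience varies between labs, so check this in your own blood samples. With 2B6, B cells should fall nearly to background while monocytes stay put. If B cells remain positive, increase the 2B6.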